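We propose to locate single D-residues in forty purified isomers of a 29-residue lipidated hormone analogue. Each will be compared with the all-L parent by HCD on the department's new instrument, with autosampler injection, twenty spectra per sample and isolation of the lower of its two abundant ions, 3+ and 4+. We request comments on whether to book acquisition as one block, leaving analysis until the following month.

The schedule commits every sample before anyone sees whether the measurement responds to a known positive. In any such campaign, an insensitive setting can go unnoticed throughout, because routine quality checks reward strong, reproducible signal.

The exposed choice here is the lower charge. For a related 31-residue peptide, 4+ discloses central D-residues and 3+ does not, despite good fragmentation. This is unexplained and may not transfer to your sequence or instrument. If it does, you would discover a month late that forty tidy datasets contain no locations.

Please book a pilot first, and analyse it before reserving the block. Run a synthetic position-15 epimer and the parent at both charges, beginning at 20% normalised collision energy. Express each fragment as a fraction of all matched intensity. A suitable charge should show a significant increase in a doubly charged y ion near y14 or y13, one or two bonds past the D-residue towards the C-terminus. Adopt whichever charge shows that best, and allow follow-up time for flat profiles, as the marker is known only for central sites.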